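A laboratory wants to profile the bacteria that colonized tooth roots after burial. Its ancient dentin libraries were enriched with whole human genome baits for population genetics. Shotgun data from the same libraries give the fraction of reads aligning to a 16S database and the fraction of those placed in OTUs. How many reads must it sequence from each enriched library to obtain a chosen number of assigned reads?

A read must pass two filters to be counted. Of T reads, a fraction f aligns to the 16S database, giving N = T × f. A fraction p of those passes OTU picking, so shotgun yield is N × p.

Capture can leave f intact while lowering success at the second filter, for reasons still unknown. A stable f therefore cannot justify reusing p. Define r as the captured assignment rate divided by p. Assigned yield is then A = T × f × p × r, which rearranges to:

T = A ÷ (f × p × r).

Required depth thus grows by 1/r. In calculus, r is around 0.5, even with human content below 1% and lengthened human fragments. For dentin, start at 0.15–0.3, implying roughly three to seven times the depth. Heavy duplication may put that yield out of reach.

If all phyla share the same r, it cancels from their proportions. Calculus behaves approximately this way, but dentin needs checking. These factors are tentative, so process several libraries identically before and after capture, calculate r, and compare profiles at equal assigned depth.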